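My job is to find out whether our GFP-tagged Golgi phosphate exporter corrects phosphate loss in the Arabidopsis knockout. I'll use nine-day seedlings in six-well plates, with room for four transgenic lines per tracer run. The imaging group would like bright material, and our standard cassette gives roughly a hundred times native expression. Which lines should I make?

One set of lines for both jobs is tempting. But I'd be testing ordinary behaviour with an extraordinary amount of protein, perhaps more than the cell can regulate, and that tends to make unlike things read alike. I remember that two signalling variants of different strength can give identical reporter readings when overexpressed, probably because the response hits a ceiling. My two unlike things are a working fusion and a dead one. If both leave efflux high, I'll blame the tag unfairly.

And this exporter does behave that way, though apparently by another route. Heavy expression can raise efflux to knockout levels or beyond, probably because a little protein reaches the plasma membrane. Neither rescued growth nor crisp Golgi puncta would exclude it.

So I'll give three places to independent native-promoter lines, measure their transcripts, and decide complementation by whether their fractional efflux matches wild type, with the knockout alongside. The fourth can go to a bright line, labelled and analysed as a gain-of-function experiment.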